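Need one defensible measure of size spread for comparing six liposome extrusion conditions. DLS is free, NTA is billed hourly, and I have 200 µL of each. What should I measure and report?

Use DLS and report the cumulants polydispersity index (PDI), with the Z-average alongside it. PDI is standardised in ISO 22412, needs little material and is well suited to ranking samples measured identically.

1. Dilute 10 to 20 µL of each sample to about 0.1 mg/mL lipid in its own buffer, filtered at 0.1 or 0.2 µm. Use a low-volume cuvette if your stocks are dilute, and don't filter the liposomes.

2. Equilibrate for two minutes at 25 °C, then take three measurements. Keep the angle, analysis settings and time since extrusion consistent, and enter the correct buffer viscosity.

3. Check for steady count rates, smooth correlation decays and a single intensity peak. Dilute one sample a further twofold to confirm that concentration isn't affecting the result.

4. Report mean PDI and standard deviation, ideally from three independent extrusions per condition. With one extrusion each, label the repeats as technical, since they only show measurement precision. Include the instrument, angle, temperature, buffer and lipid concentration.

As a guide, a PDI below 0.1 is narrow, 0.1 to 0.2 is common for extruded liposomes, and above 0.3 suggests a broad or mixed population that PDI describes poorly. Differences of around 0.02 are often just noise, so choose the simpler procedure when conditions tie.

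NTA is worth paying for if DLS shows a persistent second peak or you specifically need a number-weighted distribution. In that case, run only the ambiguous samples or your best two, and report relative variance, (SD/mean)², from the iterative maximum-likelihood distribution as a rough cross-check on PDI. Keep it number-weighted and label it so, since converting to match 90° DLS can make broad liposome samples look uniform. Reserving 20 µL of each at 4 °C will leave you plenty.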